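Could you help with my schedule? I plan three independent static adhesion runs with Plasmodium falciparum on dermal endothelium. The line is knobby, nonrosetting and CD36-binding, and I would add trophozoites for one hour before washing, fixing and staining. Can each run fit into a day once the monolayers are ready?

With a brief binding step, I first ask whether anything will be sitting on the adhesive surface, since that can make a good binder look inactive. In rosetting lines, uninfected red cells probably do this to mature parasites. Such lines may need overnight coculture from unpurified rings, followed by a gravity wash on an inverted slide. Labs don't all see that effect, so check it if you take on one of those lines.

It requires rosettes, however, and your line doesn't make them. Its trophozoites meet the endothelium directly, and the standard short assay is appropriate.

So yes, allow one day per run. Seed the endothelium at least 48 hours ahead, time each culture to reach pigmented trophozoites that morning, and incubate for your planned hour. Then wash, fix, stain and count at least ten fields chosen in advance.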